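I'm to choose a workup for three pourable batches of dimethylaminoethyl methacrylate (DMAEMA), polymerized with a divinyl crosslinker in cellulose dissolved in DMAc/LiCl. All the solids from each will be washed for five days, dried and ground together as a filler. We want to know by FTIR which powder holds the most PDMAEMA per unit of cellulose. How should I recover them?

Leftover monomer also has an ester band, but five days of washing should dispose of that.

More interesting is that I'll be reading one signal with two sources. Such a sum misleads whenever it is credited to just one of them. Here the crosslinker can produce free PDMAEMA microgel, and water will close the cellulose around it. If I called the ester signal grafting, I could be more than tenfold too high, and I would need to dilute, centrifuge and filter before precipitating.

But I'm asked how much polymer the powder holds. Particles and grafts both go into the filler, so both belong in the answer, and removing either would misrepresent it. I'll precipitate each whole mixture in excess water, wash, vacuum-dry and grind it well. Then I'll rank the powders by their 1724/897 cm⁻¹ ratios, reported as relative total PDMAEMA content.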